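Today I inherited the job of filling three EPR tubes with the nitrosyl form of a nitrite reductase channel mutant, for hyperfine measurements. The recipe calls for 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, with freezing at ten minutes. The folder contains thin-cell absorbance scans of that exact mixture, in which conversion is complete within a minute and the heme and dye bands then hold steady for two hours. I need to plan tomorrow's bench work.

A mutant with so little reductant makes me pause. Some variants let NO slip off the iron and burn through the dye replacing it, ending up less than half occupied. They can also take upward of an hour to build the complex. For one of those, I would follow reduction with a large dose of NONOate and a long capped incubation, so that dissolved NO kept the sites filled.

The scans settle the question, though. They were taken at my working concentrations, so no hidden surplus of reductant is propping up the signal. Formation is over in a minute, the heme spectrum persists, and the dye shows no continuing consumption. This protein makes its nitrosyl quickly and keeps it. I have no reason to introduce a donor or extend the wait.

I will follow the recipe as written, mixing in anaerobic buffer, loading and capping the three tubes, and freezing at ten minutes. I will run my usual spin count against Cu-EDTA near 100 K at nonsaturating power, then pass the tubes on for the hyperfine work.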